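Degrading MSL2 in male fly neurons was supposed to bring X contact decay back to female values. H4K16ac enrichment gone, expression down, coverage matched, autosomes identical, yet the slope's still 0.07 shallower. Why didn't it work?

My best bet is that the degradation worked, and the female X is the wrong baseline. Females have two paired X chromosomes, while the lone male X is probably more flexible and makes relatively more mid- and long-range contacts, giving shallower decay even at equal activity. Removing MSL2 or matching coverage cannot restore its partner, and autosomes would agree because they pair in both sexes. The size of this effect is uncertain, so it may not explain the whole gap.

The next possibility is another male difference that doesn't need ongoing MSL activity. Much of X organization, including contacts among high-affinity sites, appears largely independent of the complex. Third, a structure established during development may persist in postmitotic neurons after the acetylation has gone. Incomplete degradation is unlikely given your H4K16ac and expression results.

Start with the data you have. Plot the local slope against distance for untreated males, depleted males and females, from about 10 kb to a few megabases, with each replicate separate. Check that 0.07 exceeds the replicate spread, then split the curves by chromatin state. A similar shift in inactive and active chromatin would fit lost pairing, though it wouldn't prove it, while one confined to active regions suggests an activity-related cause. Depleted versus untreated males is your actual measure of MSL2's contribution, ideally with a ligand-treated control lacking the degron tag.

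To estimate pairing's share, simulate the X as a semiflexible polymer with and without tethers to its homolog, holding chromatin states fixed and letting the chains refold. Fit simulated and measured slopes over the same range, starting with 50–375 kb. Phased Hi-C, whether public or from F1 females of two divergent, sequenced lines, can show what contacts between homologs add to the female curve. However, each homolog still folded beside a partner, so the single-homolog curve is an unreliable baseline, and dropping those contacts can even steepen it.

If simulated unpairing gives a shift near yours and inactive chromatin shares it, pairing is a plausible explanation for the whole gap. If much remains unexplained, deplete from the neuroblast stage, which should close a developmentally established gap but leave an MSL-independent one. For an independent check, compare Oligopaint distances on depleted male Xs and both paired and visibly unpaired female Xs, remembering that a separated locus may still have paired flanks.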